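Dear colleague,

Shuffling connection strengths is meant to reveal how much a simulated neural network owes to learned wiring. But it can also deprive strongly driven cells of inhibition, probably making activity unstable. Performance collapses, although a random network with suitable overall balance may do nearly as well as the trained one. Whenever a test breaks two things, the one we intended looks too important. That brings me to your proposal.

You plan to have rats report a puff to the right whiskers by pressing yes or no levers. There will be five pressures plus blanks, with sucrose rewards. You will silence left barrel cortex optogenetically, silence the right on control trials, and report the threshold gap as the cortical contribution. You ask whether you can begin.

Your whisker signal stands where the learned wiring did, and balance is again at risk, this time between hemispheres. In mice, contralateral silencing can draw answers toward "no" and ipsilateral silencing toward "yes", probably through competing downstream circuits. Your gap would count both shifts as lost sensation. The evidence across labs is mixed, and your rats need their own check.

You cannot build a freshly balanced brain as a modeller might, but you can silence symmetrically. Please add bilateral trials alongside both unilateral conditions, match the light at each site, and record to verify suppression. Compare each with laser-off. Imbalance should move false alarms in opposite directions unilaterally and cancel bilaterally. Once you have confirmed cancellation, report the bilateral loss of psychometric slope as the sensory contribution.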